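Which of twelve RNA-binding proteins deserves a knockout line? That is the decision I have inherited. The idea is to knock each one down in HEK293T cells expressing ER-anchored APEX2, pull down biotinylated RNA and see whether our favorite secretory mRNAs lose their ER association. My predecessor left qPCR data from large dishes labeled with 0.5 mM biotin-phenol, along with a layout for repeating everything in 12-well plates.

The cultures are shrinking while the probe stays at a concentration meant for proteomics. Large dishes can make up for poor RNA recovery, but small wells may push my Ct values toward the detection limit. I could end up choosing a knockout because a pulldown dropped out.

I'll switch to 5 mM biotin-aniline, which should recover more RNA with little toxicity of its own. Simply raising biotin-phenol to 5 mM would tag more RNA away from the ER and could hide the displacement I'm seeking.

Each well needs 30 minutes of loading at 37°C, a 10-second pulse of 1 mM peroxide, and three rinses with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Then I extract promptly, digest DNA and bind to streptavidin.

Since I can't predict my gain, control wells come first, at 0.5 and 5 mM biotin-aniline. I want higher secretory mRNA recovery with an undiminished ratio to XIST recovery. Only then will I rank knockdowns against matched cytosolic APEX2 wells, confirming the winner by single-molecule FISH.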